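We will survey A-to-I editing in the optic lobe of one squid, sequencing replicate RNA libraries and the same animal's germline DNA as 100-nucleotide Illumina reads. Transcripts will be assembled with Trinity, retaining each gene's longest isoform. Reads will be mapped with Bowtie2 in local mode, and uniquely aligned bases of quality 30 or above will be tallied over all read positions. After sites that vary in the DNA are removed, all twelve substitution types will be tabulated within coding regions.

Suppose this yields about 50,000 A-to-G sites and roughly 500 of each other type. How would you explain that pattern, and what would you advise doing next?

I want to know whether anything between the animal and the table could favour A-to-G a hundredfold. Inosine pairs with C during reverse transcription and so reads as G, but could handling imitate that? Heat and metal ions during fragmentation can damage bases, yet deamination affects cytosine much more readily than adenosine, giving C-to-T, while oxidation mainly gives G-to-T. Denaturing extraction stops ADAR from working in the lysate. Reverse transcriptase and PCR make transitions, but these are mostly scattered, and amplification errors would raise T-to-C too. With T-to-C at about 500, that contribution looks small.

Random primers also do more than prime: they can anneal imperfectly and write their own sequence into the start of a read, with perfectly good quality scores. Counting all positions admits some of these errors, even with local clipping. However, they spread across substitution types, so they could explain much of the background without explaining an excess of 49,500 in one class.

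Then there is the assembly. Collapsed paralogues and missed heterozygous sites could masquerade as edits, but the animal's own DNA removes most of them wherever coverage is adequate. Survivors should again produce comparable numbers of other transitions, and they don't.

I would read the pattern as extensive, real ADAR-mediated A-to-I editing of coding sequences, consistent with squid neural biology. Taking the other classes as the noise level suggests that roughly 1% of the A-to-G calls are false. Next, I would calculate editing levels, classify sites as synonymous or recoding, and check for ADAR's neighbour preference, particularly depletion of G immediately upstream. Plotting mismatches by read position will show whether trimming would lower the background. I would then confirm a selection by sequencing cDNA and genomic amplicons, and pursue highly edited recoding sites in other tissues and animals and in functional assays.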